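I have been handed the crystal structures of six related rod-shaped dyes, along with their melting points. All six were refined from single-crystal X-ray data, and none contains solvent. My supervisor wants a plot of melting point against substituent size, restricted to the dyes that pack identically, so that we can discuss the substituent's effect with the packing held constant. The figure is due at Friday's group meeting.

The plot depends on which dyes really are isostructural, so I must settle that first.

I will run XPac on corresponding core atoms at default tolerances. It is tempting to accept every pair with a 3-D construct, but a pattern made of alternate molecules also repeats in three dimensions. Half the crystal could differ, even without solvent and with a low dissimilarity index. I need to see that the construct takes in every molecule.

Mercury's Crystal Packing Similarity tool should expose skipped neighbours. With rods, though, its default 15 molecules might all sit in one double layer and tell me nothing about stacking. I will ask for 30, allow molecular differences, and begin at 20% on distances and 20° on angles. Then I will view each overlay, enlarging any cluster that stays inside a double layer. Beside each RMSD I will note the number matched.

Dyes go on the plot together only if their construct is complete and their larger cluster overlays fully. Partial matches get a separate description, because packing could also be shifting their melting points.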